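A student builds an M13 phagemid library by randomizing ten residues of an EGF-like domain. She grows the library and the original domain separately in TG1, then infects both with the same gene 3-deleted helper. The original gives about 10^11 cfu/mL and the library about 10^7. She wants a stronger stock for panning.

1. Why might repeating the infection fail? TG1 has F pili, so released phagemids may reinfect producers and spread harmful variants. This cause is unproven, but a parent-library mixture yielding far below its parent share would demonstrate suppression.

2. What should she change? She should purify plasmids from the library grown without helper and electroporate them into F-negative DH5alpha already containing helper DNA, aiming for three transformants per clone.

3. Does she still need TG1? Yes, it clones efficiently, and its pili allow titering and recovery after each selection.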